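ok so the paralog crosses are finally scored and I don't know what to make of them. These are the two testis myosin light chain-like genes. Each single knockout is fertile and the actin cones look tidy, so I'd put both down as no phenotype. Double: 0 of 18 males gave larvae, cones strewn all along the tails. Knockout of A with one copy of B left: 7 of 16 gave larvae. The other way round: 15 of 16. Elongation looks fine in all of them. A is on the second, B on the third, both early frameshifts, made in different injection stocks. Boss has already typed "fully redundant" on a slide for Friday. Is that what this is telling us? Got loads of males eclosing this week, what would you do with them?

Not quite. I'd change the slide to "partially redundant, with A contributing more". One copy of A is nearly enough (15 of 16 fertile), whereas one copy of B often isn't (7 of 16). Scattered cones with normal elongation point to a shared job in individualization. B might simply be expressed less, so this doesn't yet show that the proteins differ.

The singles may not be normal either, because tidy cones can travel without separating the spermatids, while the successful cysts keep a male fertile. Put them down as "fertile, cones appear normal" for now. The other concern is background: the two injection stocks could contribute modifiers or second-site mutations, which might exaggerate the asymmetry.

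This week I'd put most of the males into phalloidin and DAPI staining of controls, both singles, both one-copy genotypes and the double. Use 10 to 15 males each, matched at about three days old, and fix for 20 minutes in 4% formaldehyde. Score blind the fraction of travelling cone complexes that are scattered, plus waste bags per testis, treating each male as a replicate. Keep them away from females so you can compare seminal vesicle filling too. If defects rise from the A single to the A knockout with one B to the double, you have your dosage series, possibly by Friday. Check cones still at the nuclei as well, to distinguish poor assembly from falling apart in transit.

Also fix testes for TEM from several males of each single and the controls. In cross-sections of mature cysts (immature ones normally share cytoplasm), score separately whether each spermatid has its own membrane and whether excess cytoplasm remains. More failures than controls would mean the remaining paralog can't fully cover.

Alongside that, cross 15 to 20 males per genotype singly to three virgins, give them fresh females after three days, and count adult offspring. That takes about two weeks, but shows whether the fertile males are only scraping by. If any of the nine that failed are still around, dissect them, as empty vesicles would argue against a simple failure to mate.

Use the spare males to start crosses putting each frameshift over a deficiency or independent allele in the double background. Rescue with a genomic copy of either gene is the slower alternative for ruling out passengers.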